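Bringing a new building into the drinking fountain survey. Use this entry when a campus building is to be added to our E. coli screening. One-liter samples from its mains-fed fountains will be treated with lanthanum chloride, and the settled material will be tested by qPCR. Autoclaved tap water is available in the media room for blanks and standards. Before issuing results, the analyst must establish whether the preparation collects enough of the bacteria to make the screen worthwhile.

1. **Draw four liters from the building and do not autoclave them.** This step matters most. Media room water can show capture above 60% when real samples would give about 10% or less.
2. **Spike each liter with about 10⁶ CFU of E. coli.** Capture differs among species and is less consistent at low counts.
3. **Add sodium bicarbonate to two bottles, at 20 mM (1.68 g each).** The other two show whether it is needed, since certain tap waters give good E. coli capture without it.
4. **Then add LaCl₃ to all four, at 0.2 mM.** The bicarbonate must already be dissolved so that it is present as flocs form.
5. **Mix for 20 minutes and settle for one hour.** Identical timing keeps the comparison fair.
6. **Remove and save the upper 900 mL, then homogenize the lower 100 mL.** Uneven flocs would make an aliquot misleading.
7. **Run qPCR on DNA from both phases.** Multiply each concentration by its volume and express the floc total as a percentage of the sum. Record this as the floc share, because it is not absolute recovery.
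8. **Compare the share with 10%.** That value means no enrichment, as the floc phase is a tenth of the volume. Bicarbonate can bring spiked E. coli to around 80% or higher, but this is not assured for every supply or for resident bacteria.

Why would autoclaving or bicarbonate change capture? The cause has not been pinned down. Tap water may have too little alkalinity to flocculate effectively, and both treatments may work by raising it. You can choose a protocol without settling that question.

Assign the building to lanthanum alone if its share exceeds 60%. Assign it to bicarbonate plus lanthanum if that clearly raises a share near 10%. If both are too low for the survey's detection limit, assign a different concentration method.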